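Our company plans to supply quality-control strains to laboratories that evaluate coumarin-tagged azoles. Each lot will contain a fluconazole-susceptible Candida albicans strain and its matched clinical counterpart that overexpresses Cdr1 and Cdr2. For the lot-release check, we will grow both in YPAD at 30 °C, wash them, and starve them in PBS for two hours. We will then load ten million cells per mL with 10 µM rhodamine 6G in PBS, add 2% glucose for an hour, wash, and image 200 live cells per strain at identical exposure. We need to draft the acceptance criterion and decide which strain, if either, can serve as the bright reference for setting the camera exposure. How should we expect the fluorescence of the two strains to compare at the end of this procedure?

What should drive the difference? Rhodamine 6G is a substrate of Cdr1 and Cdr2, both ATP-dependent pumps. Starvation lowers their activity and lets dye accumulate, and glucose restores export. My starting expectation is therefore that the overexpressing strain ends up dimmer.

Could starvation leave the strains looking alike? It could narrow the difference during loading, but imaging follows an hour in glucose, which is ample time for pumping to resume. If PBS alone depletes energy incompletely, the resistant strain simply starts exporting sooner, which favours the same ordering.

Will the susceptible strain empty itself too? It has basal Cdr1 activity, so I expect some export. As described, however, dye remains in the suspension until the final wash. Continued entry competes with efflux, and the strain with fewer pumps should settle at a higher content.

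Could glucose increase uptake enough to reverse the result? This cationic dye responds to membrane and mitochondrial potential, so energizing the cells can promote accumulation. But both strains receive glucose, they are matched, and nothing stated suggests a respiratory defect in either. Self-quenching might compress the contrast, but I see no good reason to expect a reversal.

Am I confusing this with another readout? A supernatant assay would give more signal for the resistant strain, but here washed cells are imaged. Selecting live cells excludes brightly stained dead ones, and the coumarin-tagged azoles are absent from the release test.

What would I commit to? I would use the susceptible strain as the bright reference, setting the exposure so that its brightest live cells remain below saturation. I am highly confident that the Cdr1/Cdr2 strain will be clearly dimmer, probably severalfold, though less sure of the magnitude. I would require the resistant-to-susceptible ratio of median background-subtracted cell fluorescence to fall below a fixed limit, provisionally 0.5. My one precaution is to finalize that limit from independent cultures of known good lots, because 200 cells from one preparation do not capture variation between runs.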